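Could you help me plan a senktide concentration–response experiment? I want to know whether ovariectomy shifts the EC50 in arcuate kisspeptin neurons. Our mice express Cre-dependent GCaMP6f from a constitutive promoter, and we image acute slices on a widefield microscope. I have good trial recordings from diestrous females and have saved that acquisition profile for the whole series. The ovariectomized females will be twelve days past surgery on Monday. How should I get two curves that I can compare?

Pilot your highest senktide concentration in both groups first. Ovariectomized slices can be several times brighter at rest despite similar indicator protein, and they respond more strongly. Your saved profile could saturate the camera, creating a false plateau and an artificially low EC50.

If no setting suits both, fix exposure and gain, then match baselines by adjusting illumination. Start with the 90th-percentile pixel below about 30% of the camera's range, confirm unclipped peaks, and record delivered power. Fit curves to (F − F0)/F0, where F0 is resting fluorescence, remembering that higher F0 shrinks apparent amplitudes.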